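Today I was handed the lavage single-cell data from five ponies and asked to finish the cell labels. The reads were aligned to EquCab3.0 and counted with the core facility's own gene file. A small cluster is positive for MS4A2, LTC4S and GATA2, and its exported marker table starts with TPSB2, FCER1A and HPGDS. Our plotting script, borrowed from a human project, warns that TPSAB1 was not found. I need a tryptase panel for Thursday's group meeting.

My first question is whether tryptase is missing or whether the script merely asks for a name this file does not use. With horse data I remember that one EquCab3.0 annotation, reportedly NCBI release 103, appears to file tryptase under RET. If I had convincing mast cells with no tryptase symbol and an inexplicable kinase near the top, I would pull out that gene's protein and align it.

Here, though, the table starts with TPSB2. That is a tryptase gene, and it marks exactly the cells I expect. The facility's file already gives these counts a sensible name, so I have no reason to hunt for a disguised gene or rename RET.

I will change the script to `FeaturePlot(obj, features = c("TPSB2", "MS4A2", "FCER1A"))` and make the matching violin plots. The cluster gets the label "mast cells", and the panel gets "tryptase (TPSB2)". I will not read any biology into the warning, since horse and human tryptase genes need not correspond one to one. Then I can move on to the remaining clusters.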